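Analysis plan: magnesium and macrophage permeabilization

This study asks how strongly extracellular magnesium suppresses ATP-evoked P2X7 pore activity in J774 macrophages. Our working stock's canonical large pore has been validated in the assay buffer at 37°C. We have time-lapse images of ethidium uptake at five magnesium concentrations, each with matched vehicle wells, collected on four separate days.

Ethidium would need support from a larger dye such as TO-PRO-3 if pore formation in these cells were unknown, since it can also cross membranes with more restricted permeability. Our stock's pore is already validated, so we will analyze ethidium alone.

Cells exceeding the matched vehicle mean by three standard deviations will be scored positive, with detaching cells omitted. We will plot the positive percentage and time to first uptake against magnesium concentration, treating each day as one replicate. Reduced or delayed uptake will be read as lower pore activity.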